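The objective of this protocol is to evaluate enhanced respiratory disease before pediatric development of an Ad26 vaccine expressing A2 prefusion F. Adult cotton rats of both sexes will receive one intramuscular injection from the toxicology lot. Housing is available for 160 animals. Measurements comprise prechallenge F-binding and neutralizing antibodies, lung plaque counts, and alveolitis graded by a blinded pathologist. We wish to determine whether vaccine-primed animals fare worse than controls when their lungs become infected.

Challenge will use RSV B Wash 18537 at 10⁵ pfu in week seven, with necropsy five days afterward. The largest groups will receive 2×10⁵ and 4×10⁵ particles, and a smaller protective-dose group will receive 10⁸.

Strain and dose are chosen jointly. A2 would leave almost no seropositive animal infected, even at 10⁶ pfu, where nonspecific alveolitis tends to rise. The B strain is itself largely blocked at vaccine doses of 10⁶ particles or more.

Because support for these doses is limited, a preliminary twofold titration will locate approximately 75 percent seroconversion for this lot, and doses will be adjusted accordingly. Enrollment will be our target of 20 seropositive, infected animals divided by their preliminary frequency, plus reserves. Even at a good dose, half or more may not qualify.

A positive result in either antibody assay defines a responder. Infected responders, protected responders and infected nonresponders will each be tested against mock, prior-infection and formalin-inactivated vaccine controls. Interpretation requires significantly greater alveolitis in the formalin group than in both other controls. Negative findings cannot establish safety in infants.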